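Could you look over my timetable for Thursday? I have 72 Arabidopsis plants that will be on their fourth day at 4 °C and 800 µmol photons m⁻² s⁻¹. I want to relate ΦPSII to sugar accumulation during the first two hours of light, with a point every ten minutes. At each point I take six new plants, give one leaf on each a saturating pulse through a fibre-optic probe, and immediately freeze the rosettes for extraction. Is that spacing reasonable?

Keep your ten-minute spacing. Measuring more often than hourly becomes a concern when the same chilled plants are pulsed repeatedly over days, allowing inhibition to build up. Each of your plants receives one pulse and is then frozen, so no reading is affected by earlier measurements. You can therefore choose the interval to suit the kinetics. Assign plants to harvest times at random, measure leaves of similar age without shading them, and calculate ΦPSII = (Fm′ − F′)/Fm′. Then plot the mean ΦPSII and sugar content against time, treating plants as independent replicates.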